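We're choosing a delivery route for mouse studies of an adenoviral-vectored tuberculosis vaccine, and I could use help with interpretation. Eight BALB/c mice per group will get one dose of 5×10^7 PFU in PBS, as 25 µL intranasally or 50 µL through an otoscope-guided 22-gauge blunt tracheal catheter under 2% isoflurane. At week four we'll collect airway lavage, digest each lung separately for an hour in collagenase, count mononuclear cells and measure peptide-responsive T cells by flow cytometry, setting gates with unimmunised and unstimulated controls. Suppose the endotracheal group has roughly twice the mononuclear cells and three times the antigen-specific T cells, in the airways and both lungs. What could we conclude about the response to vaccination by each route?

The unimmunised controls don't reproduce intubation, so it's natural to ask whether the catheter and fluid could raise cell counts by themselves. To explain your result, though, one brief instillation of PBS would have to keep mononuclear cells doubled throughout both lungs for four weeks. Irritation from guided intubation is normally mild and settles within days. Nor would it generate T cells that respond to vaccine peptide above the unstimulated background. It is not a credible explanation for this difference.

You could conclude that endotracheal delivery, as performed, gives a stronger local T cell response than intranasal delivery of the same administered dose. If the threefold figure is an absolute count, antigen-specific cells are also enriched roughly 1.5-fold within the larger mononuclear population. The likely reason is that 50 µL placed in the trachea carries more vector deep into both lungs, whereas part of a 25 µL nasal dose stays in the nose or is swallowed. For studies needing strong airway and lung T cell responses, choose the endotracheal protocol.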